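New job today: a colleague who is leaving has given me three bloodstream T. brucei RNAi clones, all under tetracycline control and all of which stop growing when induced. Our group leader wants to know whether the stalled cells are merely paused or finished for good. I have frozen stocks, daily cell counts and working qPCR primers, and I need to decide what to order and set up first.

The switch has to turn off again, which makes inducer and dose my main decisions. My instinct says tetracycline, since it decays faster and grips the repressor less tightly. But it takes around 2 ng/ml and is said to vary more between runs, whereas doxycycline near 300 pg/ml can arrest fully and still wash out adequately. The evidence is thin and from one line, so my own repeats must confirm it.

I'll order doxycycline and tetracycline-free serum. Each clone gets 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml, with routine induction as the benchmark. Success at 0.3 won't settle things, because 0.1 might also work, and any surplus adds carryover that could hide recovery. The smallest dose that always matches the benchmark wins.

After that comes a 12-hour pulse at 3×10^5 cells/ml, a 20 ml wash, and at least three days of counts and qPCR under selection. Regrown cultures should arrest again in 1 µg/ml tetracycline. I'll also clone induced and uninduced cells at washout, since a minority could refill a flask.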